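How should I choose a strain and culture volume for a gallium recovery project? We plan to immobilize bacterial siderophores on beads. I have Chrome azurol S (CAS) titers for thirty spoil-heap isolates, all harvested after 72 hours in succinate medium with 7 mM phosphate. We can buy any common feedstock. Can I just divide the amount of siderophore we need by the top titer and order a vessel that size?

Rescreen all thirty on glucose and succinate in separate, parallel cultures before sizing anything. Carbon source can shift output severalfold or nearly abolish it, so your best candidate may currently be last. Glucose alone would be risky too, because some strains produce well on succinate and look negative on sugar.

1. Raise precultures in rich broth, wash them three times in saline, and inoculate M9-type medium with no added iron. Use 20 mM glucose in one series and succinate in another (30 mM matches the carbon). If possible, include a third with 5 mM benzoate.
2. For several isolates, compare your current phosphate with about 70 mM, tracking biomass and final pH. Low phosphate protects the assay but can cost over half the yield, possibly in part through weaker buffering. Keep full strength if it produces more.
3. Collect supernatants on days 3, 5, and 9 to catch both early peaks and late starters.
4. Dilute full-phosphate samples and the medium blank fivefold with water, or further to reach the linear range. Make desferrioxamine B standards in equally diluted medium. Confirm that diluted medium reads like water with the reagent, and fall back on low phosphate if weak signals vanish.
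5. Add CAS reagent and read at 630 nm once stable. Convert (blank − sample)/blank through the standard curve, then multiply by the dilution factor.
6. Rank isolates by their highest titer, treating near matches as ties. Also run CAS agar, and try another medium for poor growers or liquid negatives that make halos.
7. Try 0.2–1% iron-free casamino acids on the finalists, since this may raise output.

Base your volume estimate on the winning strain in its best medium, leaving a margin because these titers are semiquantitative. Before ordering, measure gallium capture on the beads directly. Even a gallium-substituted CAS assay may not predict it.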